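Ecologists sum soil DNA reads from "plant pathogens" to gauge disease pressure on potted grass. The category covers parasites of any plant, so an apparent treatment effect can come from one fungus that probably lives on moss in the pots.

Physiologists score rehydration as fluid drunk minus urine. That treats water lost in stool as water kept, favouring concentrated milk drinks whose unabsorbed carbohydrate holds fluid in the bowel.

Each total contains an unwanted part that changes with treatment.

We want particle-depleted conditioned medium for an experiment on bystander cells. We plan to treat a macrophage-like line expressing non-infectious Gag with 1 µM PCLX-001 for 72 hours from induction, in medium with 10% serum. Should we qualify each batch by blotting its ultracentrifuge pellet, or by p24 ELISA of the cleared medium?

The ELISA also pools a wanted and an unwanted part.

| Total | Wanted | Also counted |
|---|---|---|
| Pathogen reads | Grass pathogens | Probable moss parasite |
| Drink minus urine | Retained water | Stool water |
| Supernatant p24 | Particle Gag | Soluble Gag |

It would have us reject good batches. Blocking myristoylation in these cells can raise p24 about threefold while pelleted Gag becomes undetectable, probably because unassembled Gag is released.

Choose the blot. Clear a sample at 3,000 g for 10 minutes, then spin it through 20% sucrose at about 120,000 g for an hour at 4°C. Load equal proportions of treated and vehicle pellets. To validate an empty lane, spike a treated sample with vehicle medium before spinning, which should restore the band.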